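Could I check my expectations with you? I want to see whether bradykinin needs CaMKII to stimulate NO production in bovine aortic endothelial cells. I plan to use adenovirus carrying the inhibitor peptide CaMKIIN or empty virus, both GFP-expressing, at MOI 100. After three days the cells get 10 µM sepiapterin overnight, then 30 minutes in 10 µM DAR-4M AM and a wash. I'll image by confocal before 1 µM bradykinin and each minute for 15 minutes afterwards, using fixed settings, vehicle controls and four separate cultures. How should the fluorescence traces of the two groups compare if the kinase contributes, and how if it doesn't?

If CaMKII contributes, the empty-virus cells should brighten after bradykinin, while the CaMKIIN cells rise more slowly and end lower, approaching their vehicle trace if the kinase is essential. If it doesn't contribute, both groups should rise about equally above vehicle. DAR-4M reacts essentially irreversibly, so the signal accumulates and the slope reflects NO production. Expect the steepest rise in the first several minutes, followed by flattening.

Could the CaMKIIN cells simply take up less dye and mimic inhibition? That would require the peptide to alter passive entry, ester cleavage or retention substantially, and there is no good reason to expect that. The things more likely to affect loading, namely viral dose, GFP expression and handling, are shared by both groups. You also image every field before stimulation. A loading difference would scale the baseline and the response roughly together, so dividing each cell's background-subtracted signal by its own starting value largely removes it.

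So your comparison should read straightforwardly. Plot F/F0, subtract the matching vehicle trace, and compare early slopes or the 15-minute values, with the four cultures as your replicates. A consistently smaller rise with CaMKIIN means that the kinase contributes to bradykinin-stimulated NO production, and overlapping rises mean that it makes no detectable contribution under these conditions.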